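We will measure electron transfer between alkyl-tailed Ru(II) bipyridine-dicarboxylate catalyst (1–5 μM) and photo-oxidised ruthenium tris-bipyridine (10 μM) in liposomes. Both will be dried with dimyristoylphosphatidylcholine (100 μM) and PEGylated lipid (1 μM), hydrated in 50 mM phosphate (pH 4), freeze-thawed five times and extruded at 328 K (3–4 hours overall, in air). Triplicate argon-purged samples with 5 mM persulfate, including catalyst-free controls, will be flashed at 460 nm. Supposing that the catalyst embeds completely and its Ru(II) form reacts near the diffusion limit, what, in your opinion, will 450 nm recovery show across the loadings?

Recovery at 450 nm reports reduction of the oxidised sensitiser, so rapid recovery requires catalyst that is still Ru(II) at the flash. Ruthenium bipyridine-dicarboxylate complexes oxidise easily, with a Ru(III/II) potential of roughly 0.6–0.7 V against about 1.0 V for oxygen at pH 4, and they are air-sensitive in acidic water. Air-saturated buffer holds roughly 250 μM oxygen, far exceeding the 1–5 μM catalyst. Several hours, including heating to 328 K, could plausibly convert most of it. The membrane offers little shelter because oxygen enters freely, and later argon purging cannot reverse oxidation.

The thousandfold or greater excess of persulfate could oxidise accessible survivors in the dark. The resulting Ru(III) can still donate an electron, but that proton-coupled step should be much slower.

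Most likely, recovery will stay close to the catalyst-free control on the fast timescale, with at most a small fast component and some slower acceleration at higher loadings. Rates calculated from nominal loading would understate Ru(II) reactivity. The extent of oxidation needs checking through the catalyst's Ru(II) absorption in sensitiser-free liposomes, before and after persulfate addition. Preparation should be oxygen-free, with persulfate added immediately before flashing.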